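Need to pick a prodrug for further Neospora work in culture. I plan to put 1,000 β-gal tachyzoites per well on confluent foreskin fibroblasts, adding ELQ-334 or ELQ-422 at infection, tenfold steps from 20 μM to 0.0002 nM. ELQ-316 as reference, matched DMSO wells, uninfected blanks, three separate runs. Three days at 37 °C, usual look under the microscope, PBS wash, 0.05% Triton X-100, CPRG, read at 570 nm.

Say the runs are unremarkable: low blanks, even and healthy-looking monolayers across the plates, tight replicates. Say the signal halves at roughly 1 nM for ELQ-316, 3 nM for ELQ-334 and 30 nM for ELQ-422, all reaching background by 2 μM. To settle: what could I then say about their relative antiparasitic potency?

Let's follow a tachyzoite into the well. It meets the drug immediately, invades a fibroblast within the first few hours and starts dividing. Meanwhile, prodrug enters the cells and esterases release ELQ-316, which inhibits the parasite's cytochrome bc1 complex. Over three days, an inhibited parasite leaves fewer descendants, so we get less β-galactosidase. The wash is too brief for regrowth, and after Triton we only need the enzyme to remain active. Egressed parasites could wash away, but intact monolayers argue against much egress.

Could our parasite be failing because its host is poisoned? To halve the signal that way, we would need substantial fibroblast impairment at 3 or 30 nM. Yet the monolayers look healthy even at 20 μM, nearly 700 times the higher midpoint. Appearance can miss subtle metabolic stress, but damage that limits growth at nanomolar doses while staying invisible across that range is unlikely. Direct parasite inhibition explains the result much better.

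We should also ask how soon the parasite sees active drug. ELQ-422 might enter or be cleaved more slowly, allowing extra divisions. That could explain the whole gap, but delivery is part of a prodrug's potency in culture, which is exactly what we are choosing for. It would only undermine a claim about target affinity or performance in animals.

So we can say that all three inhibit Neospora proliferation at nanomolar concentrations, with ELQ-334 roughly ten times as potent as ELQ-422 in this three-day assay started at infection. ELQ-334 is close to ELQ-316, with the apparent threefold gap only loosely resolved by tenfold dilutions. Reaching background shows suppressed growth without establishing that every parasite died. We should take ELQ-334 forward for the culture work.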